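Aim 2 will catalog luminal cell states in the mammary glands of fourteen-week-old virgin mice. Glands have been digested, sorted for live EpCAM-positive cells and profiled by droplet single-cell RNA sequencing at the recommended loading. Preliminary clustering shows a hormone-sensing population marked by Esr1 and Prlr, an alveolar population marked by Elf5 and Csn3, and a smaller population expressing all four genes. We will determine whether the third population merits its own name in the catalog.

Naming it now could mistake attached neighbors for a cell type. Even after sorting, estimated epithelial doublet rates can reach roughly 30%, while the platform's figure counts only chance co-encapsulation.

Within each sample, we will average the parents' mean normalized profiles into a synthetic doublet. After cell-cycle scoring, we will remove the cluster as putative doublets if it matches this profile (correlation at least 0.99, better than either parent), exceeds both parents' UMI and gene counts, lacks unique markers, and concentrates DoubletFinder calls at a 20% expected rate. These are working thresholds, and naming will require in situ confirmation.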